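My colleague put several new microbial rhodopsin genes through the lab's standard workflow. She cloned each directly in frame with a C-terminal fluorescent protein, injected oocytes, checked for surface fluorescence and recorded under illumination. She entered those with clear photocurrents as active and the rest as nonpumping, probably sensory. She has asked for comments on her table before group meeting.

The active entries can stand, and those constructs need no changes. The others should read "undetermined". A pump can glow at the membrane while disabled by its C-terminal partner, and switching to an epitope is no safeguard. Many rhodopsins are unaffected, and the warning comes largely from a single protein, so she must check each silent gene herself.

Each needs two additional clones. One ends at the natural C terminus and tests the tag's effect. The other covers the possibility that too little protein reaches the surface. It joins rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, the candidate trimmed of any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal, in that order.

She should record both alongside the original fusion and a known pump, matching oocyte batch, cRNA dose and retinal treatment. Recovery on tag removal points to the tag. Continued silence calls for a different assay on untagged protein, and would not itself demonstrate a sensory role.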